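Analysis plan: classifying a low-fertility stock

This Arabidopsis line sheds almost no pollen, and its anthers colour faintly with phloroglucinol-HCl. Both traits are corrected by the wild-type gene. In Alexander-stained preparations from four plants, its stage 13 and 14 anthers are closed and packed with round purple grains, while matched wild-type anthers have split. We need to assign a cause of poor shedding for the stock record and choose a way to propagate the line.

The natural first choice is to record failed dehiscence and open the anthers by hand, and we will do so. That reading is unsafe when it rests on faint staining alone, since pale anthers can open normally around aborted pollen. Here, replicated preparations already show filled grains enclosed past the normal opening stage.

We will classify the stock as dehiscence-defective, slit mature anthers with a needle, self-pollinate with the freed grains, and score seeds per silique. The faint colour will be recorded as suggesting altered lignin content or composition.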